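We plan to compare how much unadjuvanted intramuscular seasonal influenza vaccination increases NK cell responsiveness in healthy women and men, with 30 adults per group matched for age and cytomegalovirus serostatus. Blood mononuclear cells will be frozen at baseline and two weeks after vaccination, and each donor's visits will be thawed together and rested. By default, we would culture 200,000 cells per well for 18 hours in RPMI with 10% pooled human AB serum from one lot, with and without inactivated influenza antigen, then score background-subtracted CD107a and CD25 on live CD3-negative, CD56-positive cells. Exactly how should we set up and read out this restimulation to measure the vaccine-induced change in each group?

Your setup needs to preserve the routes by which vaccination changes NK responses. Inactivated influenza antigen activates NK cells largely through IgG immune complexes engaging CD16, IL-2 from specific T cells, and innate cytokines. Degranulation depends strongly on antibody, while CD25 responds to cytokines as well.

Your matching handles age and cytomegalovirus, and thawing visits together and resting the cells limits freezing artifacts. Two weeks is also a suitable interval. The serum is the difficulty. Unadjuvanted vaccine chiefly raises antibody, which you wash away when isolating cells. Pooled adult serum almost certainly contains influenza IgG, so both visits would receive the same antibody stimulus. Subtracting the antigen-free well cannot restore the missing rise. You could see little change in either sex even if their responses really differ, though findings are mixed on whether donors' own postvaccination serum reveals a rise that pooled serum misses.

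Collect serum at both visits, heat-inactivate it identically, and culture each cell sample in 10% autologous serum from the same visit. Keep your 200,000 cells in round-bottom wells for 18 hours, with and without vaccine-matched antigen at a subsaturating dose. Include anti-CD107a from the start and add monensin only for the last three to five hours, so that cytokine secretion can act first. Then stain and gate live CD3-negative, CD56-positive singlets as planned.

For each marker, subtract the percentage positive in the antigen-free well containing the same serum. Calculate each donor's change from baseline, and compare those changes between women and men, reporting confidence intervals because 30 per group may miss a modest difference. As one control, also run postvaccination cells in that donor's baseline serum, which separates cellular changes from the serum contribution.

Pooled serum alone is likely to hide much of the effect you want to compare, so make visit-matched autologous serum your primary condition.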